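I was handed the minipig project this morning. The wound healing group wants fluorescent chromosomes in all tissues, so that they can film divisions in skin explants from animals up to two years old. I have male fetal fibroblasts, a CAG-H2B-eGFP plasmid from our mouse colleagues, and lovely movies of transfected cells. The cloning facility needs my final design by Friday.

What I really have to deliver is a sound adult boar, and these movies cannot promise one. In pigs, this cassette can give normal newborns that become lame and ataxic from neurodegeneration at three to five months. The histone fusion dose is probably responsible, though that isn't proven.

Could I put one copy at ROSA26? That is untested, and a safe location wouldn't protect against a harmful protein. I would rather give up about half the brightness, which still leaves plenty for filming.

I'll target the ACTB 3′ UTR with Cas9, keeping the actin coding sequence, stop and polyadenylation signal. My donor will be a promoterless circle with IRES-porcine H2B-eGFP between roughly 1 kb arms. That design can give healthy breeders. I'll sort on about day four and budget for around 2% positives. Colonies must show both junctions, a wild-type allele and uniform nuclei, and I must resist picking the brightest.

The schedule needs gait checks well beyond month five, for offspring too. We will keep the line heterozygous.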